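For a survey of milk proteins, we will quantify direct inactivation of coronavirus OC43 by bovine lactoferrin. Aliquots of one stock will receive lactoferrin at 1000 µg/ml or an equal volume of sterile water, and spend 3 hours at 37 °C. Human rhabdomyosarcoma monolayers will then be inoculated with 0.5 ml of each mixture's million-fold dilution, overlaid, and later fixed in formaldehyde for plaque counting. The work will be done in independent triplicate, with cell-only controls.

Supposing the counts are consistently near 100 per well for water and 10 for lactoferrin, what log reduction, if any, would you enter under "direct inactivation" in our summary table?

Let's start by working back to the titres. With 100 plaques from 0.5 ml of a million-fold dilution, we have 2 × 10⁸ PFU/ml in the water mixture, against 2 × 10⁷ with lactoferrin. Both spent 3 hours at 37 °C, so ordinary thermal decay is already accounted for.

Now, could lactoferrin travel with the virus and block infection on the monolayer, mimicking inactivation? It can inhibit attachment, so we should check how much arrives. Our dilution takes 1000 µg/ml down to 1 ng/ml, or about 12 pM. Inhibition on cells generally needs micrograms per millilitre or more, so we are roughly a thousandfold short at least. Carryover cannot plausibly remove 90% of the plaques, and the same dilution favours release of any loosely bound protein from the virions.

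We might also wonder whether lactoferrin clumps particles, so that several give one plaque. That would need an average of roughly ten infectious particles per clump, holding together through the dilutions. Nothing here points to that, and it would still be a loss of titre caused by direct action on the virus.

So we enter log₁₀(100/10), a 1.0 log reduction (90%), under direct inactivation, at 1000 µg/ml for 3 hours at 37 °C.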